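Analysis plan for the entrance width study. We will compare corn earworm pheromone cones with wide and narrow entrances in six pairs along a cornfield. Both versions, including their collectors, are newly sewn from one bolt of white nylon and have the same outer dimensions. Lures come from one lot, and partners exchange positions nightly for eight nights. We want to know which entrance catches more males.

We will divide each trap's catch by its pair's nightly total, omitting shares when both are empty. We will average the wide entrance's share within each pair, then compare the six averages with one half, reporting a confidence interval and raw counts.

Visibility can confound such comparisons when one design is brighter, as with white fabric against gray wire, because males appear to use contrast even at night. Here both designs present the same white exterior. No wrapping or brightness adjustment is needed, and we will attribute a consistent difference to entrance width.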